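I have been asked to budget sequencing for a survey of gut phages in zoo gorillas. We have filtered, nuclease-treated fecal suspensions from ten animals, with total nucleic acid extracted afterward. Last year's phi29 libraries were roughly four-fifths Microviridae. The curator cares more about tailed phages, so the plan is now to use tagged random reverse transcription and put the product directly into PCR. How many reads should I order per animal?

My order depends on whether dropping phi29 frees up any reads, and I cannot assume it will. The new protocol recovers single-stranded DNA from enriched stool even with no second-strand step. The likely route, still unproven, is that reverse transcriptase copies those easily primed genomes and leftover tagged primer adds the other end during PCR.

Our carryover is at most the primer concentration times the transferred volume, divided by the PCR volume: 2.5 µM × 5 µl / 25 µl = 0.5 µM. That is plenty.

So I will budget for four-fifths Microviridae again, or somewhat more. To get two million other reads, I divide by the remaining fraction, which means ten million reads at 80% Microviridae and forty million at 95%.

Results differ between labs, and gorillas may differ from people, so I will pilot a few extracts first. I will map to our assemblies plus a gut virus catalog and compare each animal with itself. If the shares match, I still cannot call them true abundances without quantitative PCR on unamplified extract.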